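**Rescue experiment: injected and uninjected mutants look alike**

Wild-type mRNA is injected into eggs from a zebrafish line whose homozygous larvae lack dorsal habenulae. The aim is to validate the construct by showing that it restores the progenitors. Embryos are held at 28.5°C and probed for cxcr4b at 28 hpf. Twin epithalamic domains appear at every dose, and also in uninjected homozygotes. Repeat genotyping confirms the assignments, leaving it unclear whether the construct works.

**Likely cause:** The readout precedes the tissue being rescued. Twin domains this early are mostly projection neurons of the pineal, which the mutation may spare. Habenular cxcr4b has at best appeared in a handful of left-sided cells, so successful and failed rescue can look identical.

**Remedy:** Repeat with later fixation before changing the construct or dose.

1. Collect injected mutants, uninjected mutants and wild-type siblings at the 36 hpf stage, compensating for any injection delay. Proceed only if practically all wild types have habenular signal.
2. Label cxcr4b fluorescently, together with HuC/D and nuclei. On dorsal confocal slices, exclude the pineal by shape and position, since HuC/D is not specific to it. Grade each habenula independently.
3. Verify with brn3a at 48 hpf, ignoring tectal cells.

**Interpretation:** Progenitor rescue is supported when both habenular markers are absent without injection and return with it. Negative embryos should still show retinal cxcr4b or tectal brn3a. If uninjected mutants have normal habenular cxcr4b at 36 hpf, their defect probably comes later and needs a later readout.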